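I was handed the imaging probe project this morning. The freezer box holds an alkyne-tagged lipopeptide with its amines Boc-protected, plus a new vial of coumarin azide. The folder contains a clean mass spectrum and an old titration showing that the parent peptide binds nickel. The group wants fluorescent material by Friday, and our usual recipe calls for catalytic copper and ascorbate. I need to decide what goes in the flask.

I will premix the copper with 2,2′-bipyridine for the very first attempt. That nickel titration is my reason, since affinity for any transition metal is a warning. It is tempting to trust the Boc groups, but they only cover amines. The remaining amides and hydroxyls might hold on to my small supply of copper, and the usual recipe could return nothing but starting alkyne.

My first guess is 0.2 equivalents of copper(I) iodide, 0.2 of bipyridine and 0.4 of sodium ascorbate. Those go into 8 mM peptide in DMF with two equivalents of azide, under argon. After two hours at room temperature I will look for the combined mass by LC-MS, moving to 60°C if things are sluggish.

Should it stall, I will react the azide with a simple alkyne, with and without my peptide. Inhibition by the peptide would suggest trapping, while two failures would implicate reagents or oxygen.

Trapping is only an inference, and some labs manage similar couplings without trouble. A small ligand-free vial alongside will tell me whether it matters here.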